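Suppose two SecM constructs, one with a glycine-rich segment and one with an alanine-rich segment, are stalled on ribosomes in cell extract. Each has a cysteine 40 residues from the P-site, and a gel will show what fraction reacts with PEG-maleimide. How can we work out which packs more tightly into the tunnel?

Locate each chain's fall from its own plateau, using single cysteines from 45 to 20 residues out, in steps of five.

To see why, write labelling at distance d as L(d) = P × A(d), where P is the plateau and A is relative accessibility. Outside the tunnel, A is one, so you measure only P. An extended chain's P can be about half a compact chain's, falsely suggesting burial. Dividing gives A(d) = L(d)/P, a remedy not yet formally tested against single readings. Call the chain whose A falls lastingly at larger d more compact.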